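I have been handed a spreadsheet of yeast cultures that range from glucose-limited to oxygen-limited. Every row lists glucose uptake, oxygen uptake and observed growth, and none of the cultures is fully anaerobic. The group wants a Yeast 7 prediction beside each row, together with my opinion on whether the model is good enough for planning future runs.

Obviously I need to fix r_1714 and r_1992 at the measured glucose and oxygen uptakes, with negative signs. But that only controls what enters the cell. Inside, Yeast 7 can still run a loop through r_1117 that exaggerates growth when glucose is plentiful relative to oxygen. That mitochondrial aspartate transport step lacks known support, so I will set its bounds to (0, 0) for every row.

I want to see the effect myself. I will maximize growth with the reaction open and closed, then plot prediction minus observation against the glucose-to-oxygen ratio. Mainly the high end should come down.

What if that end stays too high? Raising ATP maintenance would also lower the rows that already fit. Instead, I will pin the worst row's growth at its optimum, minimize summed absolute flux, and follow any internal fluxes that dwarf uptake. Loop reactions without a documented basis get blocked singly, with a full rerun after each. Maintenance comes afterward, and my verdict will rest on slope and residuals as well as correlation.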